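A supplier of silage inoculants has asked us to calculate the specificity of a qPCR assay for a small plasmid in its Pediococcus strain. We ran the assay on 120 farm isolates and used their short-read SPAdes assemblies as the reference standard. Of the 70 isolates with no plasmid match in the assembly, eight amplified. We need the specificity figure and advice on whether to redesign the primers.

Rebuild your reference negatives from the reads, mapping each of the 70 trimmed sets to the plasmid together with its own assembly.

The need follows from how the labels arose. Specificity is true negatives divided by all noncarriers, and your noncarriers were defined after SPAdes simplified the data. That process can leave a well-sequenced plasmid in neither contigs nor graph. A correct amplification then gets counted as a false positive.

Such a plasmid still leaves reads along its length. Covered bases divided by plasmid length should thus approach one, while median plasmid depth divided by median chromosomal depth should resemble that of carriers. These criteria need local validation with independently confirmed positives and negatives. Remove isolates meeting both from the denominator, whatever their qPCR result. A plasmidSPAdes reconstruction adds support, although a failed one excludes nothing.

Coverage of mobile elements alone does not establish carriage. Resolve uncertain isolates using a separate PCR target on the sequenced extract. Then recalculate specificity among isolates whose deep reads lack plasmid-specific coverage, and consider new primers only if unexplained amplification remains.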